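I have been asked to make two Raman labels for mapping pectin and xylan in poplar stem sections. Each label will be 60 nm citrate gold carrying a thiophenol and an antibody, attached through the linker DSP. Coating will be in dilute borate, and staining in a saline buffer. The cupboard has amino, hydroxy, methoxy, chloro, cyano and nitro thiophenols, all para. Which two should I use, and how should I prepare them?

My instinct is to pick the two most different spectra, favouring polar groups because I am working in water. That could lose me the gold. At about 4 µM in dilute borate, amino and hydroxy thiophenols precipitate this colloid quickly and completely, and methoxy leaves only about a fifth of the plasmon absorbance after spinning.

So the step that matters most is looking up each group's Hammett constant, σp. Those three are electron donors, at −0.66, −0.37 and −0.27. Freshly coated particles stay dispersed above about −0.2. Chloro would do, but higher values tend to preserve more negative charge, even though going beyond zero saves no further absorbance. That points to nitro (0.78) and cyano (0.66).

Next come the spectra. Nitro at 1336 cm⁻¹ is well clear of cyano at 2225 cm⁻¹.

To coat, I will take 1 mL of gold at 2.6 × 10¹⁰ particles/mL in 2 mM borate, pH 8.5, and add 2 µL of 2 mM reporter in acetonitrile. I will vortex, rotate for 5 min and spin for 10 min at 5,500 rpm, adjusted for our rotor. The pellet goes back into 1 mL of 2 mM borate for immediate use.

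Stability in borate does not settle what happens in saline. I will treat separate aliquots with the cyano reporter, 4-nitrobenzenethiol and acetonitrile alone under my intended conditions, spin and resuspend them identically, and compare colour and absorbance at 539 nm. The nitro and solvent controls must both stay dispersed, so I will adjust conditions until they do. If cyano stays red and matches them, it stays in, and I will check both labels again once DSP and antibody are on. If it fails, its σp is already high, so I will screen alternatives one by one.

I am assigning nitro to pectin and cyano to xylan, starting with those small aliquots.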